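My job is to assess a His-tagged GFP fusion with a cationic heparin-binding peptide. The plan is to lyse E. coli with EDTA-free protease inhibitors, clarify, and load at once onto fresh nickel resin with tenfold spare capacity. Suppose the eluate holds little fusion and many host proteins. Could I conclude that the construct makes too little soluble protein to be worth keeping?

Overloading would be most people's first thought, but the spare capacity disposes of that. My difficulty is that I'd be counting only molecules that present one particular site. Whatever obstructs that site makes an abundant target seem rare. Hippocampal neurons can appear to lack nitric oxide synthase after routine fixation, probably through masking, since lighter fixation reveals it.

Here nickel does the recognising, and the cationic peptide may draw the tag into aggregates or host protein complexes. The mechanism is unsettled, but soluble fusions of this kind often bind poorly. I would underestimate production and might abandon a good construct.

So I couldn't conclude that yet. I'll split the lysate, processing half as planned. Before centrifuging the rest, I'll bring it to 0.2% sarkosyl and mix it for 15–18 hours at room temperature, then purify it with 0.2% sarkosyl in the elution buffer too. This can greatly improve capture without unfolding the protein. I'll blot both flow-throughs and washes, and compare yields as eluted protein multiplied by fractional purity. Less escaping fusion and a higher yield after treatment would put the blame on capture.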